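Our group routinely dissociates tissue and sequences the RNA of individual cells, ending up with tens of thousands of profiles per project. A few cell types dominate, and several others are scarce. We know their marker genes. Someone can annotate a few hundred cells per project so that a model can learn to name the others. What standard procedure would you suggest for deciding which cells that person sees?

Show your annotator the cells the model finds hardest, and make artifact removal a separate job.

1. Run doublet detection and discard flagged profiles.
2. Assemble roughly 20 initial labels, visiting each expected type in turn and choosing its best remaining cell by average marker expression.
3. Train a random forest using about 20 principal components.
4. Score unlabeled cells by entropy, −Σ p log₂ p, where p runs over the predicted type probabilities.
5. Annotate the top ten, passing over any evident artifacts, and return to step 3 until the budget is spent.

Write into the procedure that nobody should substitute moderately uncertain cells. A band near the 75th percentile looks like a halfway option, yet it tends to underperform even random selection once doublets are filtered. Possibly it loses both the hardest cases and broad coverage, though that explanation is untested.

This advice assumes clean data and dependable annotation. Before allowing even a 95th-percentile target, check its held-out balanced accuracy against random selection on an annotated reference, using equal budgets and about ten splits.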